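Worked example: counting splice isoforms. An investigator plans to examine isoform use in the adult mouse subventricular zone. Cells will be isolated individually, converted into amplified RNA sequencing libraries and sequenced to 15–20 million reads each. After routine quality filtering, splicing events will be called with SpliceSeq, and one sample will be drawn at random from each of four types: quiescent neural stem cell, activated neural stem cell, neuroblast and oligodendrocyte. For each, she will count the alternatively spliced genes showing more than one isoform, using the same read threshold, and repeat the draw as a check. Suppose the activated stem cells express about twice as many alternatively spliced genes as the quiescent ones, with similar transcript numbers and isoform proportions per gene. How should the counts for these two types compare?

The activated stem cell should show roughly twice as many genes with more than one isoform as the quiescent cell.

The count depends on how many alternatively spliced genes are expressed and on the chance of detecting a second isoform in each. Similar transcript numbers and isoform proportions make that chance about equal in the two types. The activated cell spreads its reads over more genes, but 15–20 million reads is ample for one cell, so detection is limited mainly by capture of the original molecules.

Might one sample really contain two cells? That could inflate its count by pooling their isoforms. However, doublets should be a small minority among individually isolated, quality-filtered cells, so a random draw is unlikely to pick one, and the repeat is very unlikely to be distorted in the same way.

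Cell-to-cell variation will move the exact ratio, but both draws should favour the activated cell by around twofold, reflecting its larger number of expressed genes.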